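On a quick reading, I would have called peptide-bearing DNA lesions resistant to the repair enzyme APE1. Its standard buffer supports cutting at ordinary missing-base sites, but hardly at these. Yet low magnesium and mild acidity let it cut them slowly. A condition inherited from one candidate can evidently hide what another does.

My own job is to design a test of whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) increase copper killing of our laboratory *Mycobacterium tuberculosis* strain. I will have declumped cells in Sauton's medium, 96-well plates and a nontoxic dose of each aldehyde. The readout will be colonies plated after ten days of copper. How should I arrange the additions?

Pretreating everything would be tidy, but that schedule would become my standard buffer, with two aldehydes in place of two lesions. I would detect pHBA and miss methylglyoxal. Adding everything together would probably miss pHBA instead.

The match is imperfect, because the wrong timing can reverse an effect as well as hide it. Methylglyoxal sensitizes alongside copper but protects beforehand, whereas pHBA sensitizes beforehand and appears protective alongside. I will therefore add 1.2 mM pHBA 24 hours early, and fresh methylglyoxal with a copper series around 30 µM. Each schedule gets time-matched controls, and I will plate from undiluted through 10⁻⁶ to catch rises as well as falls.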